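Dear colleague,

Anyone measuring drug metabolism by the drug's disappearance might assume that one cofactor-free control serves for every batch of microsomes. Yet hydrophobic drugs also go missing without being metabolised, by amounts that differ inexplicably between preparations. When a total includes a variable extra, one sample's correction won't fit another.

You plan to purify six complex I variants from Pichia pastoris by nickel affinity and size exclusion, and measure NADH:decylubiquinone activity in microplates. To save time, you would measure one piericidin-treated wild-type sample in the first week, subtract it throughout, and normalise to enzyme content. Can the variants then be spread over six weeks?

You too would be reading depletion, where side reactions add to the answer, and your wild-type sample is the shared control. Any variant carrying more background would look too active.

In Yarrowia, the alternative dehydrogenase NDH2 comes through both columns variably, making dead mutants look active and piericidin-resistant. Pichia has such enzymes too, so I suspect carryover, though it needs checking. Unlike the pharmacologist, you can probably silence the extra route.

Before fixing the calendar, compare NADH with 200 µM deamino-NADH, which NDH2 essentially ignores, each with and without 1 µM piericidin A. Carryover should show as insensitive activity with NADH alone. Spread the work out if you like, but use deamino-NADH throughout, measure inhibited wild type on each assay day, and normalise only rates clearly above it.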